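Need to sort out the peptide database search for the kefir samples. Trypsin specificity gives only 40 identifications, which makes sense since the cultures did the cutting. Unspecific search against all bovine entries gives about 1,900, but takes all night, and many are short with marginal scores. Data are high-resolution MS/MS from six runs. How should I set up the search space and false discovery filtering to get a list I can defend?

Keep the unspecific search, but shrink the database and control FDR at the peptide level.

1. Build a FASTA of a few hundred milk proteins from a published milk proteome, including the casein variants, plus contaminants. Selecting independently of your own hits avoids biasing the decoy estimate.
2. Search lengths of 7 to 35 residues, with 10 ppm precursor and 0.02 Da fragment tolerances, adjusted to your instrument. MSFragger handles this quickly.
3. Allow methionine oxidation and serine/threonine phosphorylation, with up to three modifications per peptide. Omit carbamidomethylation unless you alkylated.
4. Use concatenated reversed decoys, rescore with Percolator and filter to 1% peptide FDR across all six runs together. Protein FDR means little when four caseins dominate.
5. Check decoy rates by length. If short peptides carry most of the decoys, filter them separately or raise the minimum length.
6. Validate once with an entrapment set of unrelated plant proteins, whose hits should be consistent with your stated FDR.

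If many good spectra remain unassigned, try adding proteins from your kefir organisms. Report peptides under seven residues separately as tentative, and confirm any that matter with synthetic standards.

Finally, map the list onto the caseins. Overlapping ladders and detection in several runs are reassuring, while isolated marginal hits deserve a look at the spectrum.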